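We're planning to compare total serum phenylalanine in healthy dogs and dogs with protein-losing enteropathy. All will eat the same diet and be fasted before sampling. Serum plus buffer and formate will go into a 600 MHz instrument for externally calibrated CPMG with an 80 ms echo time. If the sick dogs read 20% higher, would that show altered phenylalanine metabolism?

Feeding is the obvious objection, but your common diet and fast answer it.

Your groups differ, however, in the very material that the measurement suppresses. Small molecules that associate with a suppressed macromolecule are partly suppressed too, so having less of it makes them more visible. Human plasma can conceal a third of its phenylalanine this way. If dog serum behaves similarly, your healthy controls will read further below the truth than your albumin-depleted patients, and equal totals could look like an increase with disease.

Linewidths can help separate these explanations, as rapid binding broadens a peak in step with its attenuation. Fit a resolved phenylalanine line in each dog, subtract its half-height width in a matched protein-free standard, and subtract formate's extra width over that standard to cancel shimming. Multiply the concentration by roughly 1 + 0.567 × the Hz left over. That empirical slope needs checking in dogs, so methanol-extract some sera from both groups. Interpret the increase only if corrected values match the extracts within about 10% and the group difference survives correction.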